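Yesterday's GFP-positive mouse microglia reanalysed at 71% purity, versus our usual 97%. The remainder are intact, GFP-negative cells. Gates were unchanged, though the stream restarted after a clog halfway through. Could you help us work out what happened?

My best bet is that the drop delay was wrong after the restart. Clearing a clog or reseating the nozzle can move the breakoff point, so the sorter identifies the right cell but charges a neighbouring drop. That delivers empty drops and intact negative cells despite correct gates.

Check whether the delay was recalibrated, and compare any recorded breakoff and amplitude values from before and after the clog. GFP-positive recovery well below your usual fraction of the reported sort count would support this.

There are three other possibilities, in order of likelihood:

- A residual blockage may have made the streams fan, or the clog itself may have sprayed unsorted sample into the tube. Look for excess collection volume or salt deposits around the plates and holder. Clean the nozzle, then clean and dry the plates with the voltage off.
- A clumpy sample could have caused the clog and carried negative cells through attached to microglia. Look for more doublets in the original file, and plot scatter against time to see whether trouble preceded the clog. Use DNase during dissociation and filter through 35 to 40 µm mesh just before sorting.
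- Unsorted cells left in the sample line may have contaminated only the reanalysis. If any sorted material remains, flush until a buffer tube runs clean and read it again.

Before the next preparation, calibrate the delay with beads, then sort and reanalyse a few thousand cells. A 100 µm nozzle at about 20 psi in purity mode suits microglia. After any clog, remove the collection tube, let the stream settle, repeat the calibration and resume into a fresh tube, which protects what you have already collected. If a bead test sort is still impure, try another nozzle and seal before calling the engineer.

Yesterday's cells can be re-sorted if still viable, but I would leave them out of bulk expression analysis, since 29% contamination could easily swamp a real difference.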